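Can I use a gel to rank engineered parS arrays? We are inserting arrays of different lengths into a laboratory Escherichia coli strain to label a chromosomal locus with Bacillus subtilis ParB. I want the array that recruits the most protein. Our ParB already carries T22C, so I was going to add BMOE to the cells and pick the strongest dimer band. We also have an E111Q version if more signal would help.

Rank them by ChIP-qPCR and imaging. Your band reports gate closure, which need not last after loading. In B. subtilis itself, T22C barely cross-links despite a full set of parS sites, apparently because much of the recruited protein has an open gate. E111Q would brighten the band, but its closed clamps pile up off DNA too. The same is true, to a lesser degree, of E78Q.

Keep normal hydrolysis and immunoprecipitate with anti-ParB serum. Measure recovery over input beside each array, further along its flanks and at a remote locus, using the array-free host as your baseline. To compare total recruitment, sum background-subtracted ChIP-seq coverage over the whole enriched domain, ideally scaled to a spike-in. The tallest peak need not hold the most protein. Then check this relative ranking against the fraction of ParB fluorescence in the spot.

That gate behaviour comes from the native host, so it may differ in yours. You can check by cross-linking the longest-array and array-free strains, with E279C as a chemistry control, but I would still select arrays by occupancy.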